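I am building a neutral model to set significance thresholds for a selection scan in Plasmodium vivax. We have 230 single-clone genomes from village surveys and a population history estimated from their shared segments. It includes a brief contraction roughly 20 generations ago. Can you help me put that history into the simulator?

Test the contraction first, because a false one could distort your thresholds. Even accurately called segments can contribute to this IBDNe feature if they are under 1.5 generations old. Longer cutoffs keep them and damage older estimates.

Deleting them usually shrinks simulated dips substantially, but labs disagree, so check using a matched smooth history. Real segment ages are unavailable. Instead, prune pairs at several sharing thresholds down to a quarter of the map, calibrating this unvalidated proxy in simulation because overpruning can inflate recent sizes. Without independent evidence of contraction, model the broad trend.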